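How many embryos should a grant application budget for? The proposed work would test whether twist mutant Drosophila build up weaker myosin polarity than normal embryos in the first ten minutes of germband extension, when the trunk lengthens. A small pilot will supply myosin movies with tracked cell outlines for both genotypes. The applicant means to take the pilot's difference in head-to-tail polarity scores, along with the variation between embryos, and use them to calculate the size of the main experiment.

The budget depends on the difference being sought, so begin with what a score contains. Myosin on opposite cell faces gives a perimeter profile

I(θ) = c + a·cos(2θ) + b·sin(2θ),

where θ is measured from the head-to-tail axis. This period-2 Fourier component has amplitude A = √(a² + b²) and misalignment δ = ½·atan2(b, a). The axial score is just a = A·cos(2δ).

For 80% power at a two-sided 5% threshold, each group needs roughly n = 16s²/d² embryos, where d is the difference and s is the standard deviation between embryos. Doubling d therefore quarters the budget. Yet equal amplitudes misaligned by 0° and 30° give d = A/2 in axial scores, with no difference in strength to find.

In the early fly germband, alignment does exaggerate the normal-versus-twist gap. No clear amplitude gap remains without projection, although amplitude briefly increases slightly faster in normal embryos. Because laboratories differ on this, use the pilot to check it.

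1. Keep labels and imaging identical, and synchronise to extension onset.
2. Drop pixels within 2 pixels of vertices and computationally unstretch elongated cells to limit shape bias.
3. Fit a and b and calculate A for each cell. Averaging a and b first would let different orientations cancel.
4. Find the rate by taking A one minute after each frame minus A one minute before, divided by two minutes.
5. Plot axial score, A, rate and |δ| over time, using embryos as replicates.

With a weak signal, noise will enlarge A and scatter δ, and a chance baseline from shuffling intensities among each cell's junctions is worth trying first.

If the gap contracts without projection and |δ| differs, describe an alignment effect and give confidence intervals for A. If A or its rate differs, also budget for measuring myosin density on back-to-belly junctions. Then calculate n using s from unprojected amplitudes and the smallest amplitude difference that would matter biologically.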